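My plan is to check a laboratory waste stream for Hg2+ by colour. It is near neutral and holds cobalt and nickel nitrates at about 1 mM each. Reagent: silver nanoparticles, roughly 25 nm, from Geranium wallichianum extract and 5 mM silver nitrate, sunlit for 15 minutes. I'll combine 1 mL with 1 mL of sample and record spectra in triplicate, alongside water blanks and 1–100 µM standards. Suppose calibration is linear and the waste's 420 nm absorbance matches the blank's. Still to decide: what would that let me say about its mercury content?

Let's draw what mercury does first. Hg2+ oxidises metallic silver and forms an amalgam, weakening the plasmon band near 420 nm. For us to miss it, something must either replace that lost absorbance or stop the reaction.

Could the cobalt and nickel replace it? After mixing we have 0.5 mM of each, and their molar absorptivities here are only a few per molar per centimetre. That gives us roughly 0.002 absorbance units, which matters only at the very bottom of the calibration. They might also bind the plant coating and aggregate the particles, but aggregation normally lowers the 420 nm peak, mimicking mercury, and we see no drop. Any colour from complexes with the extract would have to cancel the mercury loss almost exactly, an unlikely coincidence that the full spectra should expose.

Could the reaction be stopped? Neither metal oxidises silver under these conditions, and nitrate barely binds mercury. Strong ligands such as thiols or sulfide could hold it back, but nothing in our description suggests they are present.

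So we can take the negative at face value and report that Hg2+ was not detected, meaning it is below the detection limit calculated from our blank scatter and calibration slope. If the 1 µM standard is clearly distinguishable from the blank, that means below about 1 µM, or 0.2 mg/L, and a spiked waste aliquot would readily confirm that sensitivity. It does not establish zero total mercury or compliance with discharge limits, which are commonly far lower.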